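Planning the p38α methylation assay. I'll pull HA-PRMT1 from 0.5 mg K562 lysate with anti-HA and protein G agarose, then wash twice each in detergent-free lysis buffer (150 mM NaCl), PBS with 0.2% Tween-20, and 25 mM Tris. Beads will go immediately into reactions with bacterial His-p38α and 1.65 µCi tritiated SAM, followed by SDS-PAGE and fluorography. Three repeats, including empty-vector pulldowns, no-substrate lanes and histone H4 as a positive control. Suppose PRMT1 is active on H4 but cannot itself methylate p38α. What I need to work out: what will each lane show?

The enzyme here is an immunoprecipitate from human cells, washed at no more than physiological salt, so some PRMT1 partners will stay on the beads. Could one be another methyltransferase that labels p38α? It would have to survive six washes in a useful amount, remain active and accept p38α as a substrate. Nothing here points to such an enzyme. The likeliest catalytic partner is endogenous PRMT1, which oligomerises with the tagged protein but has the same specificity. PRMT8 can also pair with it, but is largely neuronal. Anything that simply sticks to antibody or agarose would show up in the empty-vector pulldown. Carry-over is therefore too unlikely to change my prediction, which is that p38α stays unlabelled.

HA-PRMT1 beads with histone H4 should give a strong band at roughly 11 to 14 kDa, confirming that the enzyme, the SAM and the fluorography all work.

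HA-PRMT1 beads with His-p38α should give no signal above background at roughly 41 to 43 kDa, although the protein will be plainly visible on the stained gel.

HA-PRMT1 beads without substrate should be blank or nearly so. A long exposure may reveal faint bands from co-precipitated PRMT1 substrates, and these would appear equally in the other HA-PRMT1 lanes.

Empty-vector beads should be blank with p38α or without substrate, and give at most a trace with H4. The antibody heavy and light chains will stain at about 50 and 25 kDa in all pulldown lanes but will carry no label.

All three repeats should give this pattern, with H4 strongly labelled and the p38α lane matching the no-substrate lane. I'll run the assay as planned and read that outcome as no detectable methylation of p38α by active PRMT1 under these conditions.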